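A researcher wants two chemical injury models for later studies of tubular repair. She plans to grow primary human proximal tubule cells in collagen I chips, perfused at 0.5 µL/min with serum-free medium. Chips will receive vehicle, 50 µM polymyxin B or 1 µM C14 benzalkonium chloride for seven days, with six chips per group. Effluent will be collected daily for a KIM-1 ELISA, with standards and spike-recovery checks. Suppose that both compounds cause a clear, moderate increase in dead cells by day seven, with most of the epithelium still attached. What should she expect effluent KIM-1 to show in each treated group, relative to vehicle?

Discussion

Start with how KIM-1 reaches the effluent. A stressed but living tubular cell must make the protein, deliver it to its surface and release the ectodomain through metalloprotease cleavage. The ELISA therefore reports the number of surviving cells multiplied by their shedding rate, and equal amounts of death need not give equal signals. Cultured primary cells also shed some KIM-1 without treatment, so the value can move in either direction.

Next consider whether cell loss or measurement could dominate. Most of the epithelium remains attached, so a shortage of cells should not conceal a severalfold induction, although it could lower an uninduced signal. Both compounds are cationic and might disturb antibody binding, but spike recovery would expose that. Benzalkonium can adsorb to tubing and chip walls, yet the observed deaths show that an active dose arrived. Equal flow, giving 720 µL daily, makes concentrations comparable between groups.

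The difference that remains is how each compound injures. Polymyxin B is concentrated in proximal tubule cells by endocytosis, including uptake through megalin, and causes progressive lysosomal and oxidative stress. This should leave many cells injured but still able to synthesise and shed protein, which favours a KIM-1 rise.

C14 benzalkonium at 1 µM is far below the concentration at which it forms micelles, so wholesale detergent release of membrane KIM-1 is unlikely. As a lipophilic cation, it instead accumulates in membranes and mitochondria and impairs respiration. Cells short of ATP may die without mounting a sustained synthetic response. Stress could still stimulate some cleavage, but the death count gives no assurance of it.

She should expect KIM-1 above vehicle with polymyxin B, possibly peaking before day seven, and near or somewhat below vehicle with benzalkonium. The first forecast is fairly secure, while the second is only somewhat more likely than not. Her one precaution should be to judge the benzalkonium model by cell death and subsequent regrowth, since a flat KIM-1 trace could otherwise be mistaken for absent injury or completed repair.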